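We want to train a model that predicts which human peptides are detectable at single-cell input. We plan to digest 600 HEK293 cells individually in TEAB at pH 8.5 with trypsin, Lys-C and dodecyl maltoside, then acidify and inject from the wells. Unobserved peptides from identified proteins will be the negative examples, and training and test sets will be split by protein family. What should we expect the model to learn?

Most people would ask about leakage between related sequences, but splitting by family addresses that.

I would look at the decision to treat everything unseen as undetectable. If preparation leaves a class of molecules in chemical forms that the software never considers, the whole class is scored as absent, however well its members would otherwise perform. The resulting labels describe the preparation.

Your mix has nothing to keep cysteine in a single form. Its peptides can all but vanish from these digests, probably through surviving disulfides and oxidation. Alongside length and hydrophobicity, then, the model may learn that any cysteine makes a peptide undetectable. Your test set would share the bias and confirm the rule, and users would discard potentially good peptides.

Before collecting the data, try dithiothreitol (DTT) in the master mix, freshly made and starting at 1 mM. You can still leave out alkylation, since the samples go from digestion into acid and stay there, which should suppress reoxidation. Acidify promptly to about pH 2 and keep them cold. Make sure fixed carbamidomethylation is off, or the recovered peptides will remain among your negatives.

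This can add around 18% to the precursor count, but findings vary between laboratories. Check on one plate of size-matched cells with and without DTT, injected in random order and searched without match-between-runs or multi-cell references. If cysteine peptides appear and total identifications and cleavage don't suffer, collect the training set with DTT.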